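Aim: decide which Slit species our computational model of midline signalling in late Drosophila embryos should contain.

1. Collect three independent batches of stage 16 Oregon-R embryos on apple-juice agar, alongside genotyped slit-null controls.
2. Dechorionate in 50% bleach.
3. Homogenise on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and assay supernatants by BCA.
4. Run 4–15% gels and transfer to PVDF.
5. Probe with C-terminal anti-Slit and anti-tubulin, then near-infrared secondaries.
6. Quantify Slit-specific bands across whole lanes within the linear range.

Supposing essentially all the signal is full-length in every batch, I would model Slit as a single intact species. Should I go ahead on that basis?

The model needs to know which Slit molecules are present around the midline, while the blot reports soluble molecules carrying the C-terminal epitope. We should see how far apart those could be. Slit can be cleaved into a large N-terminal fragment, which contains the Robo-binding region, and a smaller C-terminal fragment. Our antibody sees the intact protein and Slit-C, but cannot see Slit-N.

We might argue that each cleavage makes one of each fragment, so little Slit-C means little Slit-N. That holds only if they persist and are recovered similarly. Slit-C is the more diffusible piece and could be cleared quickly, while Slit-N remains bound to cell surfaces and matrix. We would then see almost entirely full-length signal from embryos containing a substantial pool of active fragment. The null would be blank, tubulin even and all three batches in agreement, because none of those checks addresses a species lacking the epitope.

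Extraction adds a related gap. Cold Triton may leave matrix-bound Slit in the pellet we discard, so even the right antibody could miss Slit-N in the supernatant. Other worries are weaker. Proteolysis during homogenisation would create fragments, which is the opposite of our supposed result. Brief bleaching leaves the embryo protected by its vitelline membrane. The gradient gel covers the relevant sizes, and poor transfer of large proteins would understate full-length Slit.

I would not adopt a single species on this result alone. We should make two changes: probe with an N-terminal antibody, checked against the same nulls, and run the SDS-solubilised pellet alongside the supernatant in matching embryo equivalents. If Slit-N is scarce in both, a single intact species is a reasonable approximation; otherwise, the model should include the fragment. I am sure the present blot cannot measure Slit-N, though much less sure how large that hidden pool is at stage 16.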